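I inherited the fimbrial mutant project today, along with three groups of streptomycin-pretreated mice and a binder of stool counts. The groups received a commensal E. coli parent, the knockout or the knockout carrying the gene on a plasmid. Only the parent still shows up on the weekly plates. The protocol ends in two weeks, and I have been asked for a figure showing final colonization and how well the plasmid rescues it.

A quick figure from the binder would say "knockout cleared, rescue failed," and both claims could be wrong. Stool only tells me what is being shed. A strain can go unseen for two or three months and still sit in the gut at one or two logs above the fecal limit. My complement might even match the parent there.

So I need every mouse at the endpoint, especially the negative ones. I will collect a last stool, then empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes. Pooling would hide a knockout that survives only lower down. I will homogenize, dilute and plate on our usual selective agar, recording CFU/g and each sample's one-colony detection limit.

Where stool and gut disagree, I will confirm the colonies' identity. Plasmid loss could also blank my plates, so I should check with the chromosomal marker.

The figure will show loads and positive fractions by segment, with shedding duration in its own panel. The evidence for hidden carriage comes from one strain background, so I cannot assume what I will find.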